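Anyone checking lab-grown retina two days after adding a morpholino might decide that it hardly works. These synthetic molecules make cells skip a segment of RNA, and in flat cultures they act within days. In mature retinal tissue the effect can climb for weeks, possibly because entry and RNA replacement are slow.

A similar misjudgement awaits those who study mutant mice with deficient uterine glands and a weak progesterone response. The signal that triggers implantation fails on the usual day, so rescue seems impossible. A day later it works, because the uterus has had time to become receptive.

Both tests take their timing from a quicker system, and so mistake "not yet" for "never".

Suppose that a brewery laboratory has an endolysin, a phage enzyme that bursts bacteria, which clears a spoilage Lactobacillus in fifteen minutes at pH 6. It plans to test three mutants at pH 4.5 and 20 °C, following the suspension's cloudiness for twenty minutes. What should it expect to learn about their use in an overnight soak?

The original enzyme at pH 6 sets the pace, as flat cultures and normal mice did, while mutants in acid are the possible latecomers. If they are delayed, the test will undersell them. Whether they are must be measured, because long lags are not universal among endolysins. Unlike the mice, the bacteria need no later dose. It is the watching that should be prolonged.

Endolysin curves can be S-shaped, and impaired versions of one that attacks pneumococci can do little for over an hour, then lyse rapidly and kill about as well as the original. The brewery should record for at least three hours at equal doses, with enzyme-free cells in each buffer, and follow flat or unfinished curves for the length of the soak. It should then report the lag and the maximal lysis rate separately.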